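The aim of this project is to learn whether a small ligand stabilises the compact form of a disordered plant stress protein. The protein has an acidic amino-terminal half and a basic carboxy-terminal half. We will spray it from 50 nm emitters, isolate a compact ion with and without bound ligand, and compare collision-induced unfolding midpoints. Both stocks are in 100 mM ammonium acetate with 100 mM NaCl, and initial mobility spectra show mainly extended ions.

Meaningful midpoints require compact starting ions, so we will first exchange both stocks into 20 mM ammonium acetate without NaCl. The present ionic strength of 200 mM should screen attraction between the protein's halves, favouring highly charged, extended ions despite any compaction by sodium adducts. Removing only NaCl would leave substantial screening from ammonium acetate.

This expectation rests on one protein, without unfolding curves, so we will verify that the intensity-weighted compact fraction across all charge states increases. We will then compare free and bound midpoints in matched buffer, using the same low charge state with confirmed compact mobility.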